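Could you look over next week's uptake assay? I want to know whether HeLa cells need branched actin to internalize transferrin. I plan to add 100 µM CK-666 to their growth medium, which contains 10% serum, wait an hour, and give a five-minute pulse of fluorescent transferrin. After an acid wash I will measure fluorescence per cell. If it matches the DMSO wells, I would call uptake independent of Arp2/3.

Matching fluorescence wouldn't justify that conclusion. Cultured mammalian cells can keep plenty of branched actin when given CK-666 in 2–10% serum, and those networks could go on supporting uptake. Change the medium before anything else.

Once your cells have attached, move them to DMEM with 0.1% fetal bovine serum for about 18 hours. Follow with 4 hours of 200 µM CK-666 in L-15, again with 0.1% serum, and then pulse with transferrin. In HeLa this leaves most clathrin lattices on the attached surface without branched actin, although some keep it.

Put the DMSO wells through the same starvation and medium change. Low serum with DMSO enlarges flat lattices somewhat, so fed cells are the wrong baseline.

Prepare companion coverslips for platinum replica electron microscopy, and count the fraction of coats touching branched networks in each condition. Disregard unbranched filaments, which the drug leaves behind.

If uptake holds steady while branches are still common, record the test as inconclusive. If it holds steady with branches largely gone, report that uptake tolerates strong Arp2/3 inhibition under these conditions.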